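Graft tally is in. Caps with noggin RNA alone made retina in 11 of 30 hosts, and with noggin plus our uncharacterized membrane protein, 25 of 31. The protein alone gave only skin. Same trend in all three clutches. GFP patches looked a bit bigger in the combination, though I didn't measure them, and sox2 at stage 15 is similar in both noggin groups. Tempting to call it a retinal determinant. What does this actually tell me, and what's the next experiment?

Your protein makes noggin-treated grafts yield retina more often (81% versus 37%), but "determinant" is premature, since alone it gives skin. Similar sox2 argues against extra neural induction, but bigger patches could mean better growth or survival.

- First, measure GFP area in any existing images, blind, and compare retina frequency at similar sizes.
- Next, assay rax, pax6, six3 and otx2 in ungrafted stage 15 caps from all three groups plus uninjected controls, across three clutches. Higher eye field markers at equal sox2 would support retinal specification.
- Include a noggin dose series and blot for pSmad1 and pSmad2, since stronger BMP inhibition or added Activin/Nodal inhibition might do the same. The latter can favor retina in frog caps but varies between systems, so check whether noggin plus 100 µM SB431542, which blocks Activin/Nodal receptors, mimics your combination in grafts.
- If markers are unchanged, stain size-matched grafts for phospho-histone H3 and cleaved caspase 3.

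If specification holds up, test necessity by knockdown and rescue.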